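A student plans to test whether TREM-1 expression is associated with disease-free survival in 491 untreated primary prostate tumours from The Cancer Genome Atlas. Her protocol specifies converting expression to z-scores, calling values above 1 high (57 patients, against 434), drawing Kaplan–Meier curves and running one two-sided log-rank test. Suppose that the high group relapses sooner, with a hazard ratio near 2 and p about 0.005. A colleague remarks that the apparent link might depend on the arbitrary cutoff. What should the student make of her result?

Your colleague's concern would matter if you had tried several cutoffs and kept the best. You fixed one beforehand and ran one test, so the p-value keeps its meaning. Another cutoff would change the hazard ratio somewhat, but an arbitrary split does not itself manufacture an association. Nor does the z-score reference bias the comparison, because the same transformation applies to everyone and preserves their order.

It is worth asking what else differs between your 57 patients and the other 434. Shared processing errors should largely cancel within one cohort. To produce a doubled hazard, a batch or contributing centre would have to track both expression and relapse strongly, and nothing here suggests that. Grade, stage and myeloid infiltration may well not cancel, particularly as TREM-1 is mainly a myeloid gene. Those could explain why the association exists, but would not make it false.

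You can report that high TREM-1 expression, as prespecified, is associated with shorter disease-free survival in this cohort. Your figures imply a 95% interval of roughly 1.2 to 3.2 for the hazard ratio. A secondary Cox model using continuous expression would address your colleague's remark, and adjusting for grade and stage would test independent prognostic value. Your result stands as an association, without establishing causation.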